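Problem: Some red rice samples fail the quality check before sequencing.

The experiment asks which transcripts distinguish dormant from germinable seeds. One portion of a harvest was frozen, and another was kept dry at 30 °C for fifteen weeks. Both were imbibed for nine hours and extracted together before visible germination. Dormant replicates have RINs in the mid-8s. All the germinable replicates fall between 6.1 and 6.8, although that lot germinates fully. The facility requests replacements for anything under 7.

Diagnosis: The low scores follow the storage history exactly, while controls extracted alongside are intact. This points to an effect of afterripening, which can lower RIN by roughly two units without reducing germination. Storage damage and turnover of stored transcripts are plausible causes, but neither is proven. Fresh extractions will probably score the same, and longer soaking is no dependable cure.

Action:

1. Keep the samples. Ask the facility to accept scores near 6 and to prepare both groups with the same method, suited to partly degraded RNA.
2. Avoid simply adding RIN as a covariate. It tracks dormancy status, so the correction can remove the signal you want.
3. Add seeds from both lots incubated for several days at a temperature too low for germination. This should supply a second low-RIN group.
4. Compare expressed gene counts, the most abundant transcripts and clustering. If the first two are stable and only one low-RIN group diverges strongly, degradation is unlikely to drive that divergence, although individual transcripts may be biased.

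Revisit the extraction if controls also decline, replicates scatter, or scores fall well below 6.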